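A measurement named after one contributor often includes others that a simple control misses.

Cell biologists estimate maximum sugar breakdown from the acid that drug-treated cells release. Yet cells given no sugar still register some after standard corrections, probably through measurement bias or another acid source. Counting it all can inflate their capacity.

Ecologists count fertilised coral eggs to gauge mating between colonies. Sparse fertilisation can be entirely self-fertilisation even when sealed controls show none, possibly because selfing starts late. In both cases, a corrected total still contains something else.

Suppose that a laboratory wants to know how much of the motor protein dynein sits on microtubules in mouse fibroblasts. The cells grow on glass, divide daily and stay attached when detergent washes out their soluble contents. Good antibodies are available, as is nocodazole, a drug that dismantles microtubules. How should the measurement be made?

Measuring the washed remnant would give another mixed total. Microtubules are the intended contributor, like sugar breakdown or outside sperm, while nuclei are the extra one. A drug-treated sample serves as a blank only if the nuclei stay unchanged.

In human cells, nocodazole lowers residual tubulin but raises dynein and its partners, apparently because they gather on the detergent-resistant nuclear envelope. Mouse cells may do likewise, in which case subtraction could hide real binding.

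Begin with microscopy. Titrate nocodazole from 6 µM for an hour, and stain dynein and tubulin in treated and control cells, before and after extraction. Inspect the nuclear rim first, and report any bulk change as net redistribution among retained structures.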